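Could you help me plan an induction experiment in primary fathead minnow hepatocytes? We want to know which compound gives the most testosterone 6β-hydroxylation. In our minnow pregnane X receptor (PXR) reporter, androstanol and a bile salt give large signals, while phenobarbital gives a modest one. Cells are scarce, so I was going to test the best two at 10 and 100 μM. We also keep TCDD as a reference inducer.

Keep phenobarbital in the experiment. Reporters roughly locate active concentrations but can misrank maximal induction. In zebrafish hepatocytes, millimolar phenobarbital can give about twice the activity of androstanol, the stronger reporter agonist, even though fish lack the constitutive androstane receptor. That evidence is limited and may not carry over to minnows, so measure the order yourself.

1. Center each dilution series on its half-maximal concentration (EC50) in your reporter. Extend phenobarbital to about 3 mM, since stopping at 100 μM could miss most of its effect. For TCDD, which can act through another receptor, span picomolar to low nanomolar concentrations.

2. Start with a 48-hour exposure. Include matched vehicle controls, check viability, and repeat with independent cell preparations.

3. Measure 6β-hydroxylation per minute per milligram of protein. Keep other testosterone products separate, because they may not respond.

4. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n), where C is concentration and n is the Hill slope. Rank compounds by these maxima, and compare EC50 values with the reporter separately.

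5. Measure ethoxyresorufin O-deethylase (EROD) in parallel. Matching EC50 values for EROD and 6β-hydroxylation suggest the aryl hydrocarbon receptor. Induction at PXR-activating concentrations with unchanged EROD suggests PXR. Neither pattern proves the pathway.

6. Repeat with a second substrate, such as flurbiprofen, because the order can change with the readout.

7. If the steroid or bile salt induces poorly, measure its loss from the medium or replenish it during exposure. Hepatocytes may clear these compounds faster than reporter cells do, although that explanation is untested.

If every curve is flat, remember that basal activity does not guarantee that these compounds can induce it in your species.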